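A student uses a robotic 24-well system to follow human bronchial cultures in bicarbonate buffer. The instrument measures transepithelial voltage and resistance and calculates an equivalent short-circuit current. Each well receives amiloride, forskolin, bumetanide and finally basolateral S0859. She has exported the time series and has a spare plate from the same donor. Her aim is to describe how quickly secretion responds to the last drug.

**1. Why might an exponential starting at the dosing time mislead her?**

In these cells, S0859 briefly raises current before lowering it. The rise persists under CFTR block and is inhibited by CaCCinh-A01, which points to calcium-activated chloride channels, although the evidence is only pharmacological. Because the decline is modest, even a small opposing current creates a false lag and distorts the time constant.

**2. What should she do with the spare plate?**

She should repeat the additions with CFTRinh-172 present, include vehicle wells, and read often enough to catch a brief response. She needs its height, its duration and the level at which it settles.

**3. How should she then obtain τ?**

She can fit I(t) = I∞ + A·exp(−t/τ), with plateau I∞ and amplitude A, to readings taken after the transient. She can instead rerun with apical CaCCinh-A01, provided it abolishes the rise and preserves CFTR current. Approximate correction by subtracting the blocked response is acceptable only if that response returns to baseline, since any lasting fall is real inhibition.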